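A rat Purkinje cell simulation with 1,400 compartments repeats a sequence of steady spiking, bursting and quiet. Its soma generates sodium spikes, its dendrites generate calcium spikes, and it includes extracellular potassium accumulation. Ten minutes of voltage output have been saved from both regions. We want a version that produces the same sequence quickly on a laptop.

Start from what sustains steady spiking: potassium current holds the excitable dendrites in check. A closely coupled soma probably overwhelms this restraint, causing immediate bursts.

Merging branches gives radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. That length is an average, so three successive merged cylinders make a short dendrite. Extra membrane adds load without adding separation, and cannot be relied on to recover steady spiking.

A cylinder's axial resistance is 4ρL/(πd²), for resistivity ρ, length L and diameter d. One long, thin cylinder between the unchanged soma and the chain therefore restores separation. Give it active dendritic membrane, starting at 400 µm by 3 µm.

Conserving membrane totals then requires multiplying dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C = original dendritic area/reduced dendritic area. Faster potassium accumulation shortens steady spiking, so initially divide its rate coefficient by C.

Because coupling depends on ρ, L must be fitted in this model. Update C as you go, lengthen if bursting is immediate, and search both ways if it disappears. Support is only qualitative, so verify every phase against the saved voltages.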